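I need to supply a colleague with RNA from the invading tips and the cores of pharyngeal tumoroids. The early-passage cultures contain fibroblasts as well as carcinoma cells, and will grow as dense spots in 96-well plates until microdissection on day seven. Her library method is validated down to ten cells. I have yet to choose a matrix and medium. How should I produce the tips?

Low RNA yield would be most people's worry, but a method that handles ten cells leaves me enough margin. What matters more is that I will identify samples by location, in a soft material inhabited by cells that can pull. Give those cells a fibrous handhold and they may bunch the whole structure together, erasing the difference between outside and inside.

I would instinctively add collagen I to coax out the tips. That would also activate the fibroblasts, which contract it, probably through integrins. With tips dragged against cores, my samples would be mixed, and she might conclude that the two regions hardly differ.

Collagen can destroy this kind of gel in some five days, two days short of my harvest, so I'm leaving it out. I'll set 30 µL of pure Matrigel at 4 mg/mL for two hours and spot 5,000 cells on top. The push to invade will come from complete endothelial growth medium combined 1:1 with centrifuged, filtered medium from cancer-associated fibroblasts. I'll rehearse the full seven days with each isolate, looking for distinct tips on an unretracted gel.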